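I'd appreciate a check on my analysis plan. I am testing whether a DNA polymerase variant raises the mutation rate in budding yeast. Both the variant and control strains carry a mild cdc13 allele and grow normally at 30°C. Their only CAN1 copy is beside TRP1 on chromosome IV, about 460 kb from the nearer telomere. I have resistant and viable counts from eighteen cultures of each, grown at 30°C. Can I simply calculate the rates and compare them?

Yes, the standard comparison is right. A partial capping defect can raise mutation rates despite normal growth when a reporter lies within roughly 90 kb of a telomere, because occasional cells make that region single-stranded. At 460 kb, yours is far beyond that reach and needs no correction or extra insertions.

For each culture, divide resistant cells by viable cells to get f, then solve μ = f/ln(Nμ), with N the final cell number. Report each strain's median rate with its 95% confidence interval, and take their ratio as the polymerase variant's effect.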